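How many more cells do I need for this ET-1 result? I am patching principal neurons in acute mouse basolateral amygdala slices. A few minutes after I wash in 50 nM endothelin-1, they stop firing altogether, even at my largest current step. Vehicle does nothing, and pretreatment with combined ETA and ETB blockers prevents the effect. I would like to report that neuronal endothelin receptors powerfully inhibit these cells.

More cells at 50 nM will not establish that. From about 1 nM upward, ET-1 constricts the vessels left in a slice, recordings become unstable and spikes vanish. Your silence could be movement or injury. Both controls would look the same in that case, since vehicle leaves vessels alone and your blockers protect them too.

Repeat at 200 pM or less. For 200 pM, put 100 µL of 100 nM ET-1 into 50 mL of ACSF. Take a new slice for each dose and watch a large neighboring vessel before and throughout wash-in. Accept the dose only if its diameter holds, the tissue stays put and series resistance stays within 15% of baseline for 30 minutes. Do check, because the evidence for this ceiling is thin.

Then compare firing and threshold current with time-matched vehicle, using 500 ms pulses from 0 to 500 pA. Expect fewer spikes and a higher threshold in cells that can still fire. Redo the blocker experiments at this dose, adding blocker-only groups, because ETB blockade can increase firing on its own.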